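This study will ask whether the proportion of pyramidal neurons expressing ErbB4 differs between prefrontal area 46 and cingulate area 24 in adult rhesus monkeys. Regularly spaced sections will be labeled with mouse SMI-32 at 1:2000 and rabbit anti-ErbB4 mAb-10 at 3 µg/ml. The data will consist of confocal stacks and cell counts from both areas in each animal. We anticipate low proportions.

Double-labeled profiles will initially be treated as candidates. SMI-32 labels dendrites of some large multipolar ErbB4-positive cells in both areas, so a difference in raw overlap need not reflect pyramidal expression.

Pyramidal classification will have two requirements. The candidate must trace to a pyramidal soma with a dominant apical dendrite, and ErbB4 must overlap an independent principal-cell marker in the same area. For the latter, separate sections will receive rabbit anti-neurogranin at 1:2000 with mouse anti-ErbB4 mAb-77 at 3 µg/ml. We will verify that large ErbB4 cells remain visible under this weaker staining. Because these sections contain different cells and neurogranin coverage is incomplete, negative results will be worded as "not detected."

Cells meeting neither requirement will be termed multipolar neurons. Interneuron identity is likely but will not be assigned without somatic GAD67, as atypical or obliquely cut excitatory cells are also possible. Cases meeting one requirement will be tabulated as unresolved, and isolated processes will remain unclassified. Only cells meeting both will enter the numerator for the within-animal comparison of areas.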